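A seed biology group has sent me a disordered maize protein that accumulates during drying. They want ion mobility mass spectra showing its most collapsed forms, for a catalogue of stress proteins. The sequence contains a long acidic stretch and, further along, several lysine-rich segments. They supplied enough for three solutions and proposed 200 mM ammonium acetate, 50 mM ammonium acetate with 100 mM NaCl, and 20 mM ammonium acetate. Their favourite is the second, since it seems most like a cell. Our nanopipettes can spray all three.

Being able to spray a solution does not make it the right one. The acidic stretch probably draws the lysine segments towards it, and any electrolyte weakens that pull. The loosened chain then emerges with more charge and a larger cross section, which attached sodium will hardly shrink.

Using I = ½Σcᵢzᵢ², where c is each ion's concentration and z its charge, I get ionic strengths of 200, 150 and 20 mM. The volatile salt counts in full. My choice for collapsed forms is therefore the third solution, provided the protein stays soluble.

I will use the other two as a check, since this behaviour has not been established across many proteins. With tip size and mild source conditions fixed, I will collect replicate mobility data for all charge states, area-normalise each cross section distribution, and add them in proportion to spectral intensity. One peak alone would conceal movement between charge states. The catalogue entry will name the buffer and describe relative populations, since trapped gas-phase ions are not exact solution structures.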